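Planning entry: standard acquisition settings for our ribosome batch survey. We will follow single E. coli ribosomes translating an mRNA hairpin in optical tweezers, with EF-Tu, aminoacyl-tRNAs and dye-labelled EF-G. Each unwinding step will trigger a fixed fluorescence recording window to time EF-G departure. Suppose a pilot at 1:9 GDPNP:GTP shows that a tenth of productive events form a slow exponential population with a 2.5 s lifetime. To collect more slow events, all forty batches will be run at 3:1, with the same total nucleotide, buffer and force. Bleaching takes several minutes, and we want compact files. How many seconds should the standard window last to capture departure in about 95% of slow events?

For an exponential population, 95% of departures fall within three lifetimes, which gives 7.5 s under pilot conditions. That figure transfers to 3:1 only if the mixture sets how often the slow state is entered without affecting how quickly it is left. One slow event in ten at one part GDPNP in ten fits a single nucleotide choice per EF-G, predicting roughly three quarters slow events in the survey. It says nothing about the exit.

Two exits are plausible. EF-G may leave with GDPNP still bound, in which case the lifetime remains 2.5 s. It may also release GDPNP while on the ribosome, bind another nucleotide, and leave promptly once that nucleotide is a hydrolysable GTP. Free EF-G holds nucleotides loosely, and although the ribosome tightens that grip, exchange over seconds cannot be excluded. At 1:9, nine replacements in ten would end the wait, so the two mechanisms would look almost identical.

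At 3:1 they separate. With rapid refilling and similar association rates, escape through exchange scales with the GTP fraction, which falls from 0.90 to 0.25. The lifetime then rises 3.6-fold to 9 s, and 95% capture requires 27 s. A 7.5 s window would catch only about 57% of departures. What if the association rates are not similar, or the pilot lifetime is somewhat underestimated? A parallel direct exit would shorten the wait, but preferential rebinding of GDPNP would lengthen it, and any error in a lifetime fitted to a tenth of the events is multiplied too. Nine seconds is therefore no ceiling. Allowing a factor of two gives 18 s, for which 95% capture takes 54 s.

Whether that allowance is needed cannot be reasoned out from one ratio. Experimental measurement supplies the answer: slow EF-G dwells tend to become several times longer at 3:1, roughly 15–20 s, although that range is loose and exchange is only the inferred cause. Bleaching over several minutes will remove a modest share of labels, and a minute of intensity data is still a small file.

Set the standard window to 60 s, on the expectation that the slow lifetime rises severalfold. It could still prove longer than allowed for, so check in the first batch that no more than about one slow event in twenty outlasts the recording.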